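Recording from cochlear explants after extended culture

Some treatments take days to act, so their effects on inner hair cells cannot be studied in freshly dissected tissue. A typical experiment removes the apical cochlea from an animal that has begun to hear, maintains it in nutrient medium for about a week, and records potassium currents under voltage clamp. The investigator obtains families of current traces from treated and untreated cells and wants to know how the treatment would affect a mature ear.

Culture the tissue at about 40 µM free calcium, and verify maturity from the individual currents. This endolymph-like concentration increases the resting transducer current, whose depolarising action helps maintain fast BK current.

Survival alone is misleading. Apical inner hair cells from gerbils aged 18–24 days are recordable for at least eight days, but the millimolar calcium of ordinary medium closes most resting transducer channels. BK current falls from nanoamperes to essentially nothing by about day 5, leaving a slow delayed rectifier. The immature inward rectifier I_K1 reappears and reaches about 100 pA by day 8. Resting potential may barely change.

The procedure has five steps.

1. Place explants on collagen-coated coverslips at 37 °C in 100–150 µl DMEM/F12 containing 10 mM HEPES, 2% or 7% serum, and ampicillin.
2. Include roughly 2.2 mM HEDTA and confirm the free calcium concentration. Depolarisation with 40 mM potassium is a less effective alternative.
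3. Step from −84 mV to near −25 mV. The current at 0.7–1 ms estimates BK current, and the additional current at about 160 ms is the delayed rectifier.
4. Take KCNQ4 current as peak minus steady deactivating inward current at −124 mV. Distinguish I_K1 by its activation during hyperpolarising steps from −64 mV, and avoid fitting leak at very negative voltages.
5. Compare treated cells with acute tissue and with controls of equal culture age.

To test dependence on transduction, add 50 µM d-tubocurarine to low-calcium medium. BK current should decline as in ordinary medium, with I_K1 evident by day 4 and reaching a highly variable 400 pA or so by day 8.

These figures rest on few cells and should be checked with a local time course. Survival of outer hair cells, basal cells and older tissue is not established, and loss of KCNQ4 current remains unconfirmed in explants.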